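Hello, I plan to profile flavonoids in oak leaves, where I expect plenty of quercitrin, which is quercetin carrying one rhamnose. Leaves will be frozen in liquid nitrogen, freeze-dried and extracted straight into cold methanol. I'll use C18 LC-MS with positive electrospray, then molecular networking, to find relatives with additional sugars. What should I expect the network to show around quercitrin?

Most people would worry about leaf enzymes trimming sugars, but your cold, dry handling gives them little opportunity.

I would look at the moment when a plentiful, fragile molecule passes through energetic conditions on its way to being identified. A step chosen for one transformation can perform others, creating relatives that look authentic. A kinase supplied to phosphorylate a peptide for crystallography, for instance, probably modifies the adjoining linker too, which can then pass for the intended site.

Your reactive step is ionisation. Expect a quercetin ion from sugar loss, and possibly a heavier node that you could mistake for a new natural product.

With bacterial rhamnolipids, electrospray can apparently add rhamnose, probably by transferring released sugar, and the resulting ions even enter networks. For flavonoids, this is only a suspicion. Overlay quercitrin's trace with any ion 146.058 Da heavier. If that ion is weak and coelutes exactly, neither count it nor call it the parent yet. Inject pure quercitrin at a similar concentration. If your source is responsible, the standard should give the same ion.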